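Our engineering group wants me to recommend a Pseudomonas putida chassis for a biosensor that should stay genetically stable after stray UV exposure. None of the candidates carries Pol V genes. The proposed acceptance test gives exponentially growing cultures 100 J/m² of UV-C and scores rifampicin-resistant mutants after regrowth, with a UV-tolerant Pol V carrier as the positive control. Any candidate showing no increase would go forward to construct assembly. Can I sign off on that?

As written, this test could approve a mutable chassis. The high dose understates or conceals induction in growing P. putida, possibly by killing too many of the mutants, and the tolerant control responds all the same. The missing genes don't reassure me either, because P. putida without Pol V still gives roughly a fivefold rise at 5 J/m².

So I'll divide at least three independent cultures per candidate among 0, 5 and 100 J/m², with Pol V-positive and Pol V-negative controls at each dose. I'll measure survival straight away, regrow overnight, and plate for resistant and viable counts. Dividing resistant by viable cells, both per milliliter, gives the mutant frequency, and dividing that by the unexposed frequency gives induction.

A clear increase at either dose means that the candidate is UV-mutable. If one stays flat at both with working controls, another dose might reveal a response, so I'll extend the series for that strain. I'm withholding my signature until the acceptance test includes 5 J/m².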